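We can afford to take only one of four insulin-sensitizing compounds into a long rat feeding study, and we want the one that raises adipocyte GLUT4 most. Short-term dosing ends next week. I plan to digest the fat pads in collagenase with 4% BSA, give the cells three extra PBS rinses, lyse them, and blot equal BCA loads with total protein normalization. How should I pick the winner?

Take BSA out of the digest and every later buffer before you collect those pads. Your rinses will leave some behind, and it registers as sample protein. A lane that is half albumin shows about half the true GLUT4 ratio, enough to reorder your compounds. Albumin can also attract antibody just above GLUT4, creating a false winner.

Cell recovery seems unaffected without BSA, but this has had little testing, so try a spare pad both ways. Then rank the compounds by their normalized 54 kDa signal relative to vehicle, with confidence intervals.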